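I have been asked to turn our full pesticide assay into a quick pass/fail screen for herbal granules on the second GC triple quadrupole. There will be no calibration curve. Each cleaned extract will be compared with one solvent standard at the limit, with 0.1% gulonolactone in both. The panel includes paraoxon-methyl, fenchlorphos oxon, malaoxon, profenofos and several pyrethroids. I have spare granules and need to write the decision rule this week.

Most people would start by passing any peak smaller than the standard's, trusting matrix enhancement to keep the oxons on the safe side. I cannot rely on that. Paraoxon-methyl and fenchlorphos oxon can respond at about half strength in herbal extract containing gulonolactone, so a lot approaching twice the limit could pass, with normal ion ratios and precision.

The protectant may be causing this in combination with the matrix, yet it can improve profenofos, cyhalothrin and deltamethrin. The mechanism is unsettled and the size may differ in our granules, so I will decide compound by compound.

1. I will check the cleanup in matrix, starting with C18 followed by aminopropyl eluted with ethyl acetate. PSA can lose these oxons, and bare silica can retain polar metabolites.
2. I will prepare solvent standards (A), post-cleanup spikes (B) and pre-extraction spikes (C) at equivalent concentrations bracketing the limit. Most importantly, I will run the triplicates both with and without protectant.
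3. After subtracting unspiked responses, I will calculate the matrix effect as B/A − 1, preparation recovery as C/B and apparent recovery as R = C/A. Low B/A sends me to the calibration or protectant, and low C/B sends me to the preparation.
4. I will require R of 70–120% and RSD of at most 20% under the final conditions, revalidating the whole panel after any protectant change.
5. For failures, I will try protectant-free injection, matrix-matched calibration or standard addition, and test the remedy with an independent spike at the limit.
6. Until then, those compounds are not quantifiable, and measured/R is merely an estimate. Before I have my own R, I will double the two suspect oxons' readings and hold anything above roughly half the limit for requantification.

That doubling does not extend to malaoxon or other oxons, or to results already compensated by matrix matching, standard addition or a labelled analogue.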